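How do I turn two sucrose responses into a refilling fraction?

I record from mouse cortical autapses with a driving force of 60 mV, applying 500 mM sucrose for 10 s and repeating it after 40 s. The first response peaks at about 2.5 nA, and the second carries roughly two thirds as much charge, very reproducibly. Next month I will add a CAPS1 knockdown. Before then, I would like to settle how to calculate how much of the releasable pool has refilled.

Most people would take the charge ratio and announce that two thirds had refilled. The trouble is that sucrose can worsen your electrical access, so the second response is recorded through a larger resistance and loses more driving force. If this happens in every cell, the biased answer will be very reproducible.

Allow for something like a doubling, although that size rests on sparse evidence and you should verify it. Suppose your uncompensated resistance went from 6 to 12 MΩ. Your 2.5 nA multiplied by the extra 6 MΩ is 15 mV, so perfect refilling would yield a peak ratio of 1/(1 + 15/60), or 0.80. The effect on charge is generally milder.

Here is what I would do.

1. Measure access just before both pulses, which matters more than anything else here. Step 5 mV negative about 100 ms beforehand and divide by the transient's peak, so that 500 pA means 10 MΩ. Checks that merely bracket the recording can overlook a passing increase.

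2. Choose rejection criteria beforehand and use series resistance compensation if it is stable. Publish each group's two resistances and their ratio.

3. Work out the lost voltage, I × R, from the current and uncompensated resistance. If it is appreciable next to your 60 mV driving force V, apply I/(1 − I × R/V) to every point, using magnitudes. Only then remove the plateau and integrate. Present this as a sensitivity analysis, because it presumes a linear conductance, constant resistance during the pulse and well-clamped dendrites.

4. Look for poorer recovery in cells with a larger product of first peak and resistance increase. If you find it, reduce the currents with a subsaturating, slowly dissociating antagonist. A higher ratio would point to clamp error.

5. Run knockdowns and controls identically, and verify similar resistance changes. Smaller knockdown currents would suffer less, flattering their recovery.

Call your result relative recovery of sucrose-evoked charge at 40 s. To claim a true fraction, you would also need full depletion and no lingering desensitization or, in inhibitory cells, chloride shift.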